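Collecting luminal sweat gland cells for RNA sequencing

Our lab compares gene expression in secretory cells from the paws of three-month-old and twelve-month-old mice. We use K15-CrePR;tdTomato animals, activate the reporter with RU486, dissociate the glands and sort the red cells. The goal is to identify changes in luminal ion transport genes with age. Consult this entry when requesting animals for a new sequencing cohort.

Induce every cohort on postnatal days 5–9, whatever its age at sorting.

1. Give a piloted pup dose daily during that window. K15 appears to lose its luminal preference with maturity, so even brief dosing before an adult sort would add myoepithelial RNA to the sample.
2. Stain littermate paws for K18 and p63 on day 22. For each mouse, divide red myoepithelial cells by all red coil cells, because fluorescence alone does not establish identity.
3. Continue only if that fraction is close to zero and luminal labeling is clearly above vehicle levels. Otherwise, lower the early dose or validate another driver, since a shifting cell mixture can resemble altered gene expression.
4. Run an adult-dosed pilot with the same reporter. Experience elsewhere is inconsistent, and this shows whether timing matters in our colony.
5. Age the remaining animals without further drug. Before sorting, repeat the staining on them and on separately housed vehicle controls, because leak or a change of fate could alter which cells are red.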